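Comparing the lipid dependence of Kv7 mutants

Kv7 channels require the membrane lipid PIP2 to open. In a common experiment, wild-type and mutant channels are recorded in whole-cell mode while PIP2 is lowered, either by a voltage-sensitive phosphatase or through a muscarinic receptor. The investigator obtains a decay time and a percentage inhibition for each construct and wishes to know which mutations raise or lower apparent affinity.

These measurements alone can invert the ranking, because a mutant may withstand both treatments yet require more PIP2, possibly through slower lipid exchange. Establish direction by measuring absolute current density at +40 mV with and without the PIP2-synthesizing kinase PIP5K. Divide the mean with kinase by the mean without. A ratio above wild type's, with low basal current, normal surface expression and full rescue, supports lower apparent affinity however slow the decay. Report decay and recovery separately as kinetics. Evidence for such reversals is limited, so verify important rankings by diC8-PIP2 titration in excised patches.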